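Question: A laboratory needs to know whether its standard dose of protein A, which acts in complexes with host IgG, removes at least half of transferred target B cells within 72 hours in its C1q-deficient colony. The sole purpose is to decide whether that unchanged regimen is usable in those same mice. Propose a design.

Model answer: A mutant may carry defects beyond the intended one, which confuses the assignment of causes. Thus a truncated DNA-methylating enzyme probably also recruits repressors poorly, making gene activation an unreliable sign of demethylation. Similarly, C1q knockouts may have less effective IgG, so weak depletion could be wrongly attributed to missing complement.

That error arises only when a mechanism is claimed. Here the decision depends on how well the regimen works in this colony, whatever the reason, and its antibodies will also be present in later use.

Randomise unsupplemented knockouts to protein A or vehicle after transferring cells from one pool. At 72 hours, calculate 1 − (treated recovery / mean vehicle recovery), and accept the regimen if the confidence interval lies above one half.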